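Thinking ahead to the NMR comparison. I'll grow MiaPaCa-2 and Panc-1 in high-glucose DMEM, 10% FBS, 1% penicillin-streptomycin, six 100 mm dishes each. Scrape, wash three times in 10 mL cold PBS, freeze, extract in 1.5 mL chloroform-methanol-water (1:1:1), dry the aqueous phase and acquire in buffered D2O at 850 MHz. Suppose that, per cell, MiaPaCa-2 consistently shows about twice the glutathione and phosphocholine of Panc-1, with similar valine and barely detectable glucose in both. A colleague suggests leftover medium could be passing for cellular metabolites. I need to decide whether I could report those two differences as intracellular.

Leftover medium need not cancel between the lines, because pellets of different size and packing can trap different volumes. It would, however, bring the composition of the medium with it. High-glucose DMEM starts with 25 mM glucose and about 0.8 mM valine, and its formulation includes neither glutathione nor phosphocholine. Serum and release from cells might supply roughly micromolar amounts, while even spent medium normally retains millimolar glucose. Enough carryover to double either metabolite would therefore produce overwhelming glucose signals. Barely detectable glucose after three 10 mL washes shows that the contribution is far too small.

A second unequal error could come from scraping before washing, since damaged cells leak small metabolites into the discarded PBS. To create the whole difference, Panc-1 would have to retain only half as much of its soluble contents as MiaPaCa-2. That should lower valine too, as would a cell-counting error or poorer overall extraction. A simple difference in cell volume would likewise tend to move all three together. Similar valine makes these explanations unlikely, since an opposite biological difference in valine would have to offset them by coincidence.

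Glutathione can also oxidise during extraction and drying. A consistent twofold bias between extracts processed together is unlikely, and it would not explain phosphocholine. Counting any disulfide as two glutathione equivalents avoids confusing pool size with oxidation during handling.

Both differences can be reported as intracellular: under these culture conditions, washed MiaPaCa-2 cells yield about twice as much glutathione and phosphocholine per cell as Panc-1. The near absence of glucose answers the colleague's concern, and the similar valine supports a selective difference in those two pools.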